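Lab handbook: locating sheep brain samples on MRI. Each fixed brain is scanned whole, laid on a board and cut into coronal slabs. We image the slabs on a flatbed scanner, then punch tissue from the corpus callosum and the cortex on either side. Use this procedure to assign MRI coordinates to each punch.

1. Draw separate left and right 3D MRI masks. The fissure changes width and the hemispheres probably slide lengthwise during cutting, creating a depth jump that one smooth surface cannot follow.
2. Reduce the flatbed image to grayscale at MRI resolution. Score fits by summed Euclidean distance between modality independent neighborhood descriptors (MIND), which tolerate differing contrast.
3. For each mask, fit rigid, then 3D affine transformations with a bounded, gradient-free optimizer, so each side finds its own depth.
4. Fit in-plane shifts at about 32 control points with Gaussian radial basis interpolation, then optimize all three components together, so depth changes replace false stretching. Avoid tight depth bounds: human slabs can need 6 to 7 mm.
5. Blend as T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline, to keep seams out of callosal punches. This weighting is untested, so choose a width that aligns the callosum without folding.
6. Check gray-white overlays and independent landmarks, because support for blending is only visual.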